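When you knock out several genes with Cas12a in stably transformed rice, the layout of the guide cassette strongly affects how many first-generation (T0) plants are biallelic at every target. Because Cas12a processes its own arrays, it is tempting to assume that a strongly expressed compact repeat-spacer array is enough. But an array with ribozymes only at its ends can edit poorly, even from its own strong Pol II promoter. Results differ between labs, so check this in your own system.

Start with a dedicated Pol II guide cassette, separate from the nuclease, with hammerhead and HDV ribozymes around every crRNA. The maize ubiquitin promoter works, and Golden Gate assembly is a workable way to join the units in tandem. With LbCas12a and four targets in rice, this design gives nearly complete biallelic editing, whereas either the dedicated promoter or the per-guide ribozymes alone fall short. That ranking rests on one guide set, and why the combination does better is unknown.

The cost is a larger construct. If size is limiting, put the nuclease and guides on one transcript. There, a plain array ending in an extra direct repeat does about as well as one with terminal or per-guide ribozymes. Expect up to about half of lines to be edited at all four sites, counting monoallelic edits. Avoid driving the whole array from one U6 promoter, which edits poorly in rice.

The recommended design also works with Mb2Cas12a and with as many as 16 guides using LbCas12a, but don't count on a plant biallelic at every site at that scale. Its advantage applies to Agrobacterium-transformed japonica rice, with callus cultured at 32 °C. It isn't established in other species, in cooler culture, or against a completely ribozyme-free array with its own Pol II promoter.

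Before committing to a layout, put the same spacers into your compact array and the per-guide ribozyme cassette, and transform them side by side. A workable scale is 30–60 independent lines per design. Don't rely on a few lines or on different guides, since the ranking can shift. Genotype every site, confirm by sequencing, and compare the fraction of lines biallelic at all targets.

If both designs are poor, test the guides singly and check the nuclease and temperature. If the per-guide ribozyme cassette is clearly better, use it. If the compact array matches or beats it, keep the array.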